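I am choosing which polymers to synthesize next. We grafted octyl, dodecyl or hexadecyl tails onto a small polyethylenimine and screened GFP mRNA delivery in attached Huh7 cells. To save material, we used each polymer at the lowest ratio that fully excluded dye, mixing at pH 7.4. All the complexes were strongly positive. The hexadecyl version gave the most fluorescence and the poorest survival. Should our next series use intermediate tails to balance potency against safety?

High expression and poor survival can arise together when there is enough polymer to capture the RNA but too little to keep the particles apart. The resulting clumps probably sink and give attached cells a larger dose. Neither full dye exclusion nor a zeta potential above +40 mV rules this out, so your ranking may partly reflect which formulation clumped.

Before ordering reagents, make each polymer's complexes at one, two, four and eight times its binding threshold, holding RNA constant. Size them at the age when you would dose them, preferably in medium too, and then read survival and expression. Even twice the threshold may be insufficient.

Wherever diameters approach a micron, repeat that exact recipe at pH 5.4, with controls receiving buffer alone or polymer alone. If the particles shrink and the cells recover, clumping is a likely contributor, though pH could have other effects.

Base the next series on dispersed formulations. This explanation rests on limited evidence, and if hexadecyl remains harsh when dispersed, shorter tails are a sensible choice.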